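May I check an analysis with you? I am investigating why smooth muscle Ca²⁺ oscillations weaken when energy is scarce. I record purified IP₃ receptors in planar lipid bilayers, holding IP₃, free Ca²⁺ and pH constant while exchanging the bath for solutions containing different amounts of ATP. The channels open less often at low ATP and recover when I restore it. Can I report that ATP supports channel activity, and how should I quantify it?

A hurried verdict that this is an oxidative artefact would discard a valid result. That concern belongs to experiments in which oligomycin is used to lower ATP in respiring cells. The drug can also increase mitochondrial reactive oxygen species, suppressing oscillations and resembling CCCP for an unrelated reason. Your bilayers contain purified protein with no respiratory chain, and you set ATP yourself, so go ahead with the ordinary analysis.

For each single-channel recording, calculate open probability as open time divided by total time. Plot it against ATP concentration, treating independent bilayers as replicates and showing which protein preparation each came from. If the curve saturates, fit a Hill relation with a nonzero baseline allowed, and report the half-maximal concentration with its uncertainty. Include the recovery data to exclude rundown.

You can conclude that ATP enhances receptor activity under these conditions. If you later use mitochondrial inhibitors in intact muscle, check the oxidative route there with an antioxidant and oxidant measurements, since findings differ between laboratories.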